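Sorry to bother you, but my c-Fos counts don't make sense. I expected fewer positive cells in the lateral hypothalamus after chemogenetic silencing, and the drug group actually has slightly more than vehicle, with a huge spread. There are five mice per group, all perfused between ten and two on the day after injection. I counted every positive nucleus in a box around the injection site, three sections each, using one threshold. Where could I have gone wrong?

My best bet is that counting every nucleus is hiding the effect. Your box includes untransduced neurons, which may fire more when inhibitory neighbours are silenced. Co-stain spare sections for your reporter and score the percentage of transduced cells that are c-Fos positive, blind, at matched levels, with one value per mouse. A drop confined to those cells would settle it.

Next is timing, which becomes the main suspect if you used hM4Di. c-Fos reflects the previous few hours, so CNO would have worn off by the next day. Perfuse about two hours after dosing. With ivermectin and GluCl, the next day is reasonable.

The spread probably reflects arousal. On a normal light cycle, mice mostly sleep from ten to two, leaving little c-Fos to suppress, while any disturbed animal will have much more. Plot counts against perfusion order, and against background staining in case your single threshold is contributing.

Next time, give silencing something to suppress: keep mice awake with novel objects for 90 minutes before perfusion, with the drug active. Alternate groups within a narrow time window, stain everything together, and aim for eight per group. If transduced cells still show no drop, confirm silencing with slice recordings.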